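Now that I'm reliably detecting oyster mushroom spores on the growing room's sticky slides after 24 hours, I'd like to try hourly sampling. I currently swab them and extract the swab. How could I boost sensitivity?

Drop the swab and extract the whole deposit, since swabbing leaves spores both in the glue and in the fibres. An hour gives about a twenty-fourth of the catch, or 4.6 extra qPCR cycles, so if your daily Cq is below about 28, your current method may already be enough.

I'd make changes in this order:

- Collect on a removable piece of thinly coated film, cut it up and bead-beat it in lysis buffer with 0.5 mm beads for two 45-second bursts. Choose one whose adhesive survives beating, such as Microseal 'B' PCR film. Avoid soaking it in acetone or ethanol and extracting the dried residue, which can lose the whole signal.
- Elute in 25 to 30 µl and use 5 µl per reaction, so that more of the catch reaches the PCR.
- Use a short ITS target if you don't already, because each spore carries many copies.
- If that falls short, pump air through a polycarbonate filter at 2 to 10 litres a minute and extract it whole. This is also the better choice if you want spores per cubic metre.

Compare swabbed slides and films side by side for an hour, with an unexposed blank. Check one under the microscope at 400× too, as fruiting oysters often shed enough to count directly. Log fan and misting times, which can shift hourly catches considerably, and wear an FFP3 or N95 mask for the extra visits, because these spores can cause hypersensitivity pneumonitis.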